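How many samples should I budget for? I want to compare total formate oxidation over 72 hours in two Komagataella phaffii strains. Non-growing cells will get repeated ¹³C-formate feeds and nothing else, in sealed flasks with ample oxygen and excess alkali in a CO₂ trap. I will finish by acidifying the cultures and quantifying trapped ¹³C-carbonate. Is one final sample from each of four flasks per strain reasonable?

Best answer: A lone endpoint is risky when the signal can drain away before you sample. That happens to label in most free metabolites in cultures like yours, probably because starving cells dilute it with biomass carbon. People measuring those pools should harvest at around 24 hours.

But that loss requires turnover, and your trap has none. Carbonate stays in excess alkali, and additional unlabelled CO₂ cannot reduce the amount of ¹³C captured. Even if oxidation slows, the first day's product still counts towards your total.

Budget for eight samples at 72 hours, plus your usual blanks and standards, and compare trapped ¹³C per unit of biomass.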